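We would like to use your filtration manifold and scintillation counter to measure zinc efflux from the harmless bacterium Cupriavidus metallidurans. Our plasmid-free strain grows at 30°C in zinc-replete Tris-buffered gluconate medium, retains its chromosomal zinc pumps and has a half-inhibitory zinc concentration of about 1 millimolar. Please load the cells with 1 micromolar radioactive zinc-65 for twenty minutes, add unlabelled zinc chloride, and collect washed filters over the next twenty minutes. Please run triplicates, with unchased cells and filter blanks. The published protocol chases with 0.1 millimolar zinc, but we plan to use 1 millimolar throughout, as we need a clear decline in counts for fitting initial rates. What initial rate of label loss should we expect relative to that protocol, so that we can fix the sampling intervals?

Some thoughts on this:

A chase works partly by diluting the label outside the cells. That reduces tracer uptake only as the importers approach saturation, so a stronger chase could help. But the added zinc is also a dose, and yours equals the half-inhibitory concentration. What happens inside cells at that level? Impaired growth suggests that the pumps cannot keep up with influx. Label leaves at the total export rate multiplied by its share of the internal pool, so once export is near its ceiling, incoming cold zinc reduces that share without a compensating rise in flux.

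Which effect wins within minutes cannot be calculated from these details. Experimental results with this organism indicate that zinc builds up heavily at such a dose and label loss tends to slow, to roughly 60 percent of the usual rate. That evidence is thin, and dilution has not been distinguished from inhibition.

I expect a slower decline at 1 millimolar, with moderate confidence. Keep the 0.1 millimolar chase and its published intervals. Measure total zinc in parallel nonradioactive cells before and after chasing, since the counter cannot see an unlabelled overload.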